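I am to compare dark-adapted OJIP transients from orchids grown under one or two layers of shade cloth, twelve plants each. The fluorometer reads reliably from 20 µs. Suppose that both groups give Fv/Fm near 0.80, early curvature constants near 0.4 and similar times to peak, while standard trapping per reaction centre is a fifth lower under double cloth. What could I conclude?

That flux comes from a model with one property decided beforehand: photosystems share no excitation. When such a choice is wrong, the calculated quantities take up the error. Sharing would flatten the early rise and make trapping read low, and growth light can probably alter it enough to manufacture a difference.

To do that, though, it must bias my groups unequally. The factor separating standard from corrected fluxes is 1 + C, where C is the curvature constant. That would be about 1.4 under either cloth, so it cancels in the ratio.

I would test the standard values as usual and, if the gap exceeds plant-to-plant scatter, report lower estimated trapping per centre in deeper shade.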